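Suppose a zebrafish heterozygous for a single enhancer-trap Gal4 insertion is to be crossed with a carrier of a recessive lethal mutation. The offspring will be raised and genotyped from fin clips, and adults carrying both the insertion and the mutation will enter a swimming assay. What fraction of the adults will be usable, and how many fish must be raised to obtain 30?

The natural first move is to multiply one half by one half and raise 120 fish. That predicts fertilized eggs, whereas fin clips come from survivors.

The four genotypes start out equally common. Let double carriers survive at a rate v relative to the other three, assumed equally viable. Their adult share is then f = v/(3 + v), which equals one quarter only when v = 1.

An insertion chromosome can break that assumption. In Drosophila, 109-30-Gal4 lies in *sickie* and fails to complement the lethal sick^NP0608, although the brief report leaves survivors possible. With two CyO-balanced parents, balancer homozygotes die and f = v/(2 + v). For that pair, the expected third falls to about zero.

This fly result cannot supply v for fish. Identify your insertion's host gene, see whether the mutation affects it, and genotype a small family. Under full viability, the chance of no double carriers among n fish is (3/4)^n, so make that small.

Raise about 120 if f is near a quarter, or 30/f if it is lower and the survivors are healthy. If none appear, redesign.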